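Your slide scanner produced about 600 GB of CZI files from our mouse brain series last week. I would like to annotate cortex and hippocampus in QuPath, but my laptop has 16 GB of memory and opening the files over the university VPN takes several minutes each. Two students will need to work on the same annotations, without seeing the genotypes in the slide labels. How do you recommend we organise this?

I would keep the images on university storage and run QuPath on a campus workstation or virtual machine through remote desktop, so that only the screen view crosses the VPN. Ask IT for about 32 GB of memory per simultaneous user and 2 TB of fast storage, to allow for converted copies.

If that is unavailable, copy coded images onto external SSDs on campus. Your 16 GB laptop is fine for annotation because QuPath loads only the tiles it needs. Allow it about 8 GB.

I would set up the work like this:

- Make blinded copies. CZI files can contain photographs of the slide label, which QuPath can display even with image names masked. Have someone who is not annotating export only the tissue scenes as pyramidal OME-TIFFs with lossless compression and random names, keeping the key and backed-up originals out of the students' reach.
- Test one slide first. Check that pixel size and channels survive, and that neither the metadata nor any overview image reveals the genotype.
- Give each student a separate project, using the same QuPath version and images. QuPath does not merge simultaneous edits, so people sharing a project can overwrite each other's work. If both must edit the same outlines, have one draw and the other review afterwards.
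- Agree on boundaries beforehand. Use the Allen Mouse Brain Atlas, identical class names and a few worked examples, deciding in particular whether hippocampus includes the subiculum.
- Divide the animals randomly, with genotypes balanced between students by the key holder. Have both independently annotate about 10% of sections early on to check agreement.
- Export annotations as GeoJSON and import them into one master project. These files are small enough to send over the VPN and back up daily.

If you expect many more series, ask whether the university runs OMERO, which serves images to QuPath with access controls. For numerous subregions, atlas registration with ABBA is worth learning, but two regions are manageable by hand.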